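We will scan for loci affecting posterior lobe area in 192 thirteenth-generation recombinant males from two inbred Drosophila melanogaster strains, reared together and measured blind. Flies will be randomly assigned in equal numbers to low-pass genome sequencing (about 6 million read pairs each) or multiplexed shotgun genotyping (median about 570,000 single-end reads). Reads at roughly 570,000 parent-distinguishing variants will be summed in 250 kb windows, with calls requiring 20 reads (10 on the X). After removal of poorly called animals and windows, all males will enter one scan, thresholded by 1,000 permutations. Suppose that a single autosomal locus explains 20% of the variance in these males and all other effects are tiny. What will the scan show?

I first want to know whether the shallower method runs out of reads. Roughly 125 Mb of usable genome gives about 500 windows, each holding about 1,100 variants, or one per 220 bases. The median shotgun-genotyped male supplies about 1,100 reads per window. Assuming reads of about 100 bases, perhaps a third cover a variant, leaving roughly 250 to 400 informative reads after mapping losses. That is over ten times the autosomal cutoff, and even the half-depth X has ample margin. The low-pass males have thousands.

Could the methods still call genotypes differently? Shotgun genotyping samples near restriction sites, but each window pools many sites, and I only need to distinguish allele fractions near zero, one half and one. A bias would have to be enormous to confuse those routinely. Weak libraries and variant-poor windows should mostly be filtered out. Because method is randomly assigned, it has no systematic association with lobe area, so residual errors would cost a little power without creating a convincing false peak.

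I also wonder whether the windows are too coarse after thirteen generations. With roughly 2 to 3 cM per Mb in females, no recombination in males, and about twelve rounds of meiosis, I estimate one breakpoint per 5 to 8 Mb on each chromosome copy. Only a few percent of windows will contain one, so the nearest window should track the locus closely.

The expected LOD is about −(192/2) × log10(0.8), or 9.3, perhaps 8 to 9 after exclusions and imperfect calls, against a permutation threshold of roughly 4. I therefore expect one clearly significant peak at or near the true locus, with a support interval of roughly 1 to 3 Mb, wider if it lies near a centromere. The rest of the genome should usually remain below threshold, and combining the two methods is appropriate.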